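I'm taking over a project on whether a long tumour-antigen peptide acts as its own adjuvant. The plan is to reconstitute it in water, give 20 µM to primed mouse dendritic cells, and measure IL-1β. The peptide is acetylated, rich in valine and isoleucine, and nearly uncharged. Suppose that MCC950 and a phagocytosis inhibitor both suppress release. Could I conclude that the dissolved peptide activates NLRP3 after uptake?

With so much nonpolar surface and so little charge, I can't assume that I'd be pipetting a solution. Aggregates tie up the molecules I mean to test, and engulfed solids of many unrelated kinds activate NLRP3.

Dendritic cells eating lumps of my peptide could give exactly that inhibitor pattern. I could say that this preparation needs NLRP3, but might wrongly ascribe that to the dissolved molecule, and overestimate the dose it requires.

Synthetic candidalysin is my warning. In water it can be chiefly microparticles, with reduced activity and an NLRP3 dependence that probably comes from them. Hence the advice to use neat DMSO, at roughly 1 µM and under. Phagocytosis inhibitors reduce its response in either solvent, so I won't count on mine to discriminate. The evidence is narrow and other labs' findings are mixed, so I need direct checks.

I'll look at 200×, then spin 100 µL of stock at 100 × g for five minutes, remove the top 80 µL, and restore the remainder to 100 µL with water. If equal volumes show activity shifting to the bottom fraction, relative to unspun stock, it travels with particles. I'll also dissolve fresh powder in neat DMSO, titrate with matched vehicle, and repeat MCC950 on microparticle-free dilutions before naming a mechanism.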